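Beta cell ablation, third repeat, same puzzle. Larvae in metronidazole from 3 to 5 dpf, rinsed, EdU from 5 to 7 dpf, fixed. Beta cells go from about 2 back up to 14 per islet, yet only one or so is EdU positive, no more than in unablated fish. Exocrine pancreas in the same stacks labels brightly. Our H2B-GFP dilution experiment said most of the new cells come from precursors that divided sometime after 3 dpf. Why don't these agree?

Most likely the precursors divided between 3 and 5 dpf, while beta cells were dying, then differentiated without another S phase. H2B-GFP dilution records every division after 3 dpf, but your EdU only catches those after 5, so both results can be right. The bright exocrine labeling argues against a technical failure.

I'd split one clutch into EdU windows of 3 to 4, 4 to 5, 5 to 7 and 3 to 7 dpf, each with unablated siblings. Keep your current dose, refresh it daily and fix at 7 dpf.

- If the early windows label most new beta cells, it was timing.
- If even continuous EdU misses them, suspect the dilution readout. Precursors that started with little H2B-GFP would look divided, so compare ductal and endocrine brightness at 3 dpf.
- If the precursors do start dim, consider direct differentiation or conversion without division. Costain insulin with somatostatin and glucagon, since sst1.1 delta cells in particular can turn on insulin after ablation. Lineage tracing is the fallback.

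Check that the continuous group still recovers to about 14 cells, because long EdU exposure can stall division. Also fix a few early-labeled larvae at 5 dpf, ideally with a duct marker such as Tp1 or 2F11, to catch the precursors before they express insulin.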